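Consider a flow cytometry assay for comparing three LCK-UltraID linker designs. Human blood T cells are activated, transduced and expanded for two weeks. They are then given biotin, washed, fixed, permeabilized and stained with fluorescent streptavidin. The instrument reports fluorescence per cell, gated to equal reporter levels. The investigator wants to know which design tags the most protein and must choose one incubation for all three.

Fluorescence comprises background B, including endogenous biotinylated proteins, plus newly deposited label. Ignoring turnover and saturation,

F ≈ B + E × r(c) × t,

where E is the amount of enzyme, t is time, and r(c) is signal produced per enzyme per unit time at added biotin concentration c.

Designs can be ranked only when F − B exceeds the noise. Cell lines typically achieve this with 50 µM for 10 minutes. In expanded primary T cells, r can be so low that every design reads as B. Competition from cellular biotin demand is a plausible, untested cause.

Raising E invites overexpression artifacts. Lowering B through biotin starvation risks stressing the cells, so retain normal medium. That leaves c and t. Set c to 500 µM, using aqueous stock, and t to 16 hours at 37°C, or about 2 hours when timing matters.

The equation does not supply these values, which are lightly tested starting points. Measure both doses at both longer times against unsupplemented, untransduced and inert-fusion controls, and accept the smallest exposure that resolves labeling without disturbing the cells.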